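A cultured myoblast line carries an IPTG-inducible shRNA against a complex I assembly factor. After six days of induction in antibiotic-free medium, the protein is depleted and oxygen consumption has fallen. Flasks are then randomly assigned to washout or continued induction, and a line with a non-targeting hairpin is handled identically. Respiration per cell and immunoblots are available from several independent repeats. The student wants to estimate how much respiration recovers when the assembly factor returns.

Start by listing what washout can change. Let R be the gain in respiration from the returning protein, G any effect of removing the inducer that both lines share, and S any relief from inducer toxicity that only deficient cells experience.

In the knockdown line, washout minus continued induction equals R + G + S. In the non-targeting line, the same difference equals G. Subtracting one from the other gives the line × washout interaction, R + S. It measures rescue whenever S is negligible.

That condition is doubtful when doxycycline drives knockdown of a mitochondrial protein. Doxycycline inhibits mitochondrial translation and may selectively harm an already deficient system, in which case one restores the protein with an shRNA-resistant transgene while the drug continues. Findings on that sensitivity are mixed, and doxycycline users should check it in a model depleted by other means.

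These myoblasts, however, were induced with IPTG in antibiotic-free medium. IPTG acts by releasing the lac repressor and is not a mitochondrial translation inhibitor. The reason to expect S is absent, so the interaction estimates R and the ordinary washout analysis applies.

1. Confirm on the immunoblots that the factor returns after washout and stays low under continued induction.
2. Average the technical replicates, leaving one respiration value for each line and condition in each independent repeat.
3. Within each repeat, calculate R = (knockdown washout − knockdown induced) − (control washout − control induced).
4. Across n repeats, report the mean with a 95% confidence interval, mean ± t × s/√n. Here s is the standard deviation of the estimates, and t is the critical value for n − 1 degrees of freedom.
5. Compare the two washed-out lines to see whether any deficit remains.

A positive estimate whose interval excludes zero, together with returning protein, supports rescue by the assembly factor.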